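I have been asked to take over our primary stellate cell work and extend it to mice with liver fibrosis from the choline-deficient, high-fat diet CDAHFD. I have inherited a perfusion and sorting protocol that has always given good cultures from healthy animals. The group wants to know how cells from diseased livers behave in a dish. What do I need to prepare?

Good aseptic technique may not be enough, since these livers probably already hold gut bacteria. I will put 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin in every buffer after the EGTA perfusion, for controls too. That does not guarantee sterility, so I will keep antibiotics in the medium and look for bacteria daily.

Nor should I assume that fibrosis empties every stellate cell of droplets. I expect fragile, droplet-filled cells that autofluoresce green. They are probably stellate, which I will check with desmin, CD45 and F4/80 staining.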